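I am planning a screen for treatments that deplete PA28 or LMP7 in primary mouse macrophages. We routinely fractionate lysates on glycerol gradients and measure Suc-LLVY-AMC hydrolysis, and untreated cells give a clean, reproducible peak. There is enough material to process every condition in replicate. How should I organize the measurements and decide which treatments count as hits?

Most people would select treatments that shrink the peak, but that can miss both kinds of depletion. Macrophages lacking PA28 can retain almost all their gradient activity, and β5 substitutes for missing LMP7. Make immunoblots of both proteins your primary screen.

1. Start with wild-type, PA28-knockout and LMP7-knockout cells. The PA28 evidence is limited, and labs report unexplained, conflicting effects of LMP7 loss, so derive activity thresholds from your own controls and their scatter.
2. Freeze and thaw cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol.
3. Probe every lysate for PA28β and LMP7, remembering that PA28β may miss selective PA28α loss.
4. Spin equal protein through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours.
5. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C. Sum the peak, expected near 31–33% glycerol, and divide by the control sum.

A reproducibly weakened band counts as a hit even with normal cleavage. If PA28 and activity both fall clearly, suspect an additional defect and blot core α subunits.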